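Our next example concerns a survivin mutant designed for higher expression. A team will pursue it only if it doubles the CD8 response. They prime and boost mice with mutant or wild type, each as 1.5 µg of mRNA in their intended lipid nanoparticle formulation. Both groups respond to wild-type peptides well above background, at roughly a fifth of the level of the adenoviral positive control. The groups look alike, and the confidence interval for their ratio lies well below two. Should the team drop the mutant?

An immune response can reveal a better-expressed antigen only while antigen supply limits that response. This is why we hesitate when two inserts tie in a potent adenovirus. Each transduced cell may make more than enough of either protein, and dilution may merely reduce the number of such cells. The mechanism remains a hypothesis, but a tie of that kind deserves another look in a weaker format before anyone discards a candidate.

Now look at what these mice received. Both candidates were given as low-dose mRNA, and the adenovirus served only as a control. The responses were comfortably measurable, and the control shows that the animals and the assay could have gone much higher. A better design had room to show itself, in the very formulation the team intends to use.

So we read the result in the ordinary way. Take the difference between mean log responses, convert it and its confidence limits back to ratios, and compare the upper limit with the required gain. A doubling is excluded. The team should drop the mutant and continue with wild type.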